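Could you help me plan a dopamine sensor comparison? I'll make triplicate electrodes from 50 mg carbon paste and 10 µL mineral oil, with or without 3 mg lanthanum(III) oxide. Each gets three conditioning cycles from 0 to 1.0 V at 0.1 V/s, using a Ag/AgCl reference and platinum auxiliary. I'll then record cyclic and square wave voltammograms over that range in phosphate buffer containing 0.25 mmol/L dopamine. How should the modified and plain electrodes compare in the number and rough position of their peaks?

Let's start with what can exchange electrons. Dopamine loses two electrons and two protons to form its quinone, some of which we reduce on the return sweep. The quinone can also cyclise, but near neutral pH the resulting redox couple lies below 0 V, outside our window.

Could the lanthanum oxide add a peak? We would need an accessible second oxidation state. Lanthanum(III) has a noble gas configuration and cannot be oxidised here, while reducing it to metal requires potentials below about −2 V. Its surface may turn to hydroxide or phosphate in the buffer, but neither reaction transfers electrons. That could alter background current or dopamine adsorption without creating a lanthanum peak.

So we expect the same number of peaks at both electrodes. Assuming a pH near 7, cyclic voltammetry should give one oxidation peak at roughly 0.2 to 0.4 V and one smaller reduction peak at roughly 0.05 to 0.15 V. Square wave voltammetry should give one peak at roughly 0.15 to 0.3 V. The modifier may change peak heights and, if it speeds electron transfer, move oxidation slightly lower and narrow the peak separation.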